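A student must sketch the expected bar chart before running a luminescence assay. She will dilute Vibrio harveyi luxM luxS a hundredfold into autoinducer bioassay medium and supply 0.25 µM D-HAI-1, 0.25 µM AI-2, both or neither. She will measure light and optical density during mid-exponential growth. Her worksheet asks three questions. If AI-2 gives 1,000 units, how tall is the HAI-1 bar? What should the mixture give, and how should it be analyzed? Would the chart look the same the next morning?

The usual approach awards each signal a sizeable share of the light, which can overestimate a lone signal a hundredfold or more.

**1. How tall is the HAI-1 bar?** Draw it at about 1 unit, on a logarithmic axis. The remaining synthase, CqsA, has probably supplied little CAI-1 so far. Two receptor types therefore keep phosphorylating the common relay, and LuxR stays low. The cells resemble a luxS cqsA mutant, which makes only HAI-1 and is dark.

**2. What should the mixture give?** Predict roughly 2,000 units, since HAI-1 can double the response to low AI-2. For each well, divide blank-corrected light by optical density to obtain R. The mixture is more than additive if R(both) exceeds R(HAI-1) + R(AI-2) − R(vehicle).

**3. Would the morning chart match?** It may not. CAI-1 accumulates around stationary phase and could join HAI-1 to give strong light. This explanation lacks a direct test, and findings vary among laboratories. She should measure at both times and compare a triple synthase mutant with and without a CAI-1 source.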